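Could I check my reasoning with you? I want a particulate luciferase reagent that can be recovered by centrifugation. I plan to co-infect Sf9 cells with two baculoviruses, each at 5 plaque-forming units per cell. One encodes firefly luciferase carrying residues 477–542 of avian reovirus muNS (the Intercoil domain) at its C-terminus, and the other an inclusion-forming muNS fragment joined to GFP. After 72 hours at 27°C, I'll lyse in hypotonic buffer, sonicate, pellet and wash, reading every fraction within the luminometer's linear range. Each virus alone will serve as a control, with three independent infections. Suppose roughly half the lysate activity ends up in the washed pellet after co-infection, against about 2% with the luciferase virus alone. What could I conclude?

At five plaque-forming units per cell for each virus, roughly 99% of cells should receive both, so co-infection is not limiting. Binding sites could saturate if luciferase outnumbers muNS, but that would only lower the captured share.

The tag might impair luciferase folding or activity. However, both arms contain the same fusion, so even a tenfold penalty would cancel from the percentages. Aggregation of active enzyme on its own is measured by the 2% control, which is 25-fold below the result.

Substrate might also run short inside the particles. As rough estimates, luciferin diffuses through a micrometre-scale inclusion in 10 milliseconds. Even 1 mM enzyme turning over once per second would consume only about 10 µM in that time, against the hundreds of micromolar usually supplied. Serious depletion is unlikely, and would understate capture anyway.

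The supported conclusion is that the muNS fragment brings active luciferase into a washable particulate form, with about half the lysate activity recoverable by centrifugation. That is the intended reagent. The figure describes activity rather than protein mass, and an untagged luciferase co-infection would be needed only to claim that capture depends specifically on Intercoil.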